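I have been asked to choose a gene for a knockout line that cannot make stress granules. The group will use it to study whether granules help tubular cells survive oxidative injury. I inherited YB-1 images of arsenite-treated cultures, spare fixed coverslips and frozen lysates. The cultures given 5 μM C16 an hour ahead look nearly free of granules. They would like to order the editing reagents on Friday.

The obvious move is to pick PKR, since C16 inhibits it. But I could spend months making a line that assembles granules perfectly well. Arsenite mostly uses HRI, and this exposure to C16 can block granules without weakening eIF2α phosphorylation. As with actinomycin D, nuclear HuR and TIA-1 spill into the cytoplasm, and a knockout might not reproduce that.

So I will first stain the spare coverslips for HuR, adding drug-only samples if they are missing. I need mean nuclear divided by mean cytoplasmic intensity for each cell, compared with vehicle. Against that I will plot YB-1 granule area multiplied by granule intensity above neighboring cytoplasm. The lysates will tell me whether eIF2α phosphorylation held up.

A lowered ratio with intact phosphorylation would mean these images cannot justify choosing PKR, although it would not prove that HuR causes the block. I will then try PKR siRNA, confirm depletion and apply arsenite without C16. If granules still form, PKR is a poor basis for the survival project. The order should wait for that answer.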